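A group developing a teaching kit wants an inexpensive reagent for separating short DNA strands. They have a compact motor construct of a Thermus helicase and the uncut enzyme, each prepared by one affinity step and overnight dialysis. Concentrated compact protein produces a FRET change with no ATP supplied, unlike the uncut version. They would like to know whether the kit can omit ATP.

Such signals can arise when a motor binds nucleotide inside the expression host and keeps it during purification. Dialysis removes only free molecules, so the amount remaining depends on each construct's grip. Fuel per duplex then equals nucleotide per protein multiplied by protein per duplex, which can be large.

Adenine absorbs strongly at 260 nm, pushing A260/A280 above protein's usual 0.6. It follows that you should compare both ratios, prolong dialysis to a plateau near 0.6, and repeat the assay at unchanged protein concentration, including and omitting ATP. Support for this mechanism is narrow, so let that experiment decide. If ATP becomes necessary, the kit needs it. If activity continues without it, examine cleavage and passive melting.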